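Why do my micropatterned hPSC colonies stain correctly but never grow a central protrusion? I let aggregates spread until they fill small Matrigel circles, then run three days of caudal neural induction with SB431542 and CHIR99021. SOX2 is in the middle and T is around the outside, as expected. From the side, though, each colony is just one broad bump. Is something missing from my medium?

Your medium is probably fine. Letting the circles fill is the likely cause, since confluent colonies mostly round up into domes. They usually pattern SOX2 and T anyway, so a good stain does not predict their shape.

Feed the morning after seeding and check that afternoon. Begin once most islands are about half covered or more, with bare matrix still visible. If you have missed that window, seed again with fewer cells. Use 200–350 µm circles, and apply 10 µM SB431542 plus 3 µM CHIR99021 for three days, replacing the medium every day. Most colonies should then rise during the third day.

Judge success from confocal side views, independently of the stain. You want a localized peak standing on a flat base.

The evidence is largely qualitative and comes mainly from one line, so check yours. Try about 50%, 70% and 90% coverage (cell-covered area divided by island area) against full islands, and keep whichever gives the best protrusion frequency and height on day three.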